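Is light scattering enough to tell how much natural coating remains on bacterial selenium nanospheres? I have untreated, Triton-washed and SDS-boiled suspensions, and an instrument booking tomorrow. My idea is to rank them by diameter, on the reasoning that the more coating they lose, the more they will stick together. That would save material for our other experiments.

That ranking could come out backward. Particles can clump more in response to 2% Triton X-100 than to boiling 10% SDS, although SDS takes away more of the lipid-rich coating. With SDS, size sometimes tracks coating loss and sometimes barely moves, an unresolved conflict that occurs even within a strain.

Use tomorrow's diameter, polydispersity and zeta potential readings to assess dispersion, backed by several electron microscopy fields. For the coating, pellet and resuspend the particles, then run these assays:

- Extract lipid with 2:1 chloroform:methanol and read the sulfo-phospho-vanillin reaction at 540 nm against oleic acid. Saturated fatty acids go undetected.
- Spot particles on filter paper for protein. Rinse with methanol, stain with Coomassie, destain, and read eluted dye at 595 nm against albumin.
- Measure carbohydrate directly on particles with phenol-sulfuric acid at 490 nm. Add chemically made selenium nanoparticles to the standards to match each sample's background.

Using amounts per milligram of dry particles, treated/untreated gives the fraction remaining. Since experience varies between labs, verify the pattern on three independent batches.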